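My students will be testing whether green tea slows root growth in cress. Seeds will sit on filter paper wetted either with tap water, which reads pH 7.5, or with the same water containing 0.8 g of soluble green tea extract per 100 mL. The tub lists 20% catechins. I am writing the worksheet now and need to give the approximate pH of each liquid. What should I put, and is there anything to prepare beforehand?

Draft the tea solution as roughly pH 4 to 4.5, and check it before printing. The catechins would suggest something near neutral, but the seeds receive the entire powder. Its remaining 80% may include a stabilising acid, and at your 8 g/L even a few percent could outweigh the buffering of tap water.

1. Read the ingredient list or specification for food acids, carriers and a stated pH.
2. Mix 0.8 g from your tub into 100 mL of classroom tap water, and measure it at room temperature beside plain water. Print those readings. My estimate is drawn from one preparation, so a different brand or very alkaline water may give a considerably higher value.
3. If the pH has fallen, add a third set of dishes with tap water acidified to the same value. Acidity can itself affect roots, and students could otherwise attribute that effect to catechins.
4. Recheck all the liquids on the day of sowing, because weakly buffered solutions drift on standing.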